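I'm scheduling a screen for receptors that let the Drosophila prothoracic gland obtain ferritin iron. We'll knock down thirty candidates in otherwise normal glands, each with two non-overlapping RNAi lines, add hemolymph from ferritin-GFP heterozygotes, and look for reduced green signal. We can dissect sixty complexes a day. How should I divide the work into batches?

Off-target effects are the standard objection, and your independent lines cover them.

The schedule, though, assumes that a sparsely marked bulk carrier gives a baseline from which to fall. Such carriers can do their job below the detection limit, and then blocking them changes nothing visible.

Ferritin-GFP can be undetectable in this gland even though ferritin apparently delivers iron there. Possibly the label is too scarce, about a thousandfold below tagged transferrin per iron atom, or it interferes with binding. Your controls and true hits could be equally dark, wasting every batch.

Give the first batch to establishing rescue in AGBE-knockdown glands, which are iron-starved with trafficking preserved. Allow 24–48 hours of culture, then measure red fluorescence and Alas. Both should drop with hemolymph from iron-fed donors, including transferrin-1-depleted ones, but not with iron-chelated donors or free iron. Only then batch the candidates in that background, using iron-rich, transferrin-depleted hemolymph. Give each genotype a medium-only control and each day an AGBE-only rescue control. Score lost rescue as a provisional hit, and confirm that those glands still traffic vesicles normally.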